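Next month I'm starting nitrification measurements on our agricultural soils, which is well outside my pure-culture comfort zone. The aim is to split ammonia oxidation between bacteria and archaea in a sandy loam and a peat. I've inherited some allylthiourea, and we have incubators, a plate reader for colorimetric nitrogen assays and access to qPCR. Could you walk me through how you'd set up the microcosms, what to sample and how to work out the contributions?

I'd use 1-octyne for the split, because allylthiourea's selectivity depends on dose and soil, especially in peat.

1. Preincubate 10 g of sieved soil per 120 mL serum bottle for a week at 25 °C and 60% water-holding capacity.
2. Run quadruplicates with no inhibitor, octyne (4 µM aqueous, blocking bacteria) and acetylene (0.1% headspace, blocking both), with and without 100 mg ammonium-N/kg. Air and redose twice weekly.
3. Extract separate bottles with 2 M KCl on days 0, 2, 4 and 7. Measure ammonium and nitrite plus nitrate, using matrix-matched standards.
4. Calculate nitrite plus nitrate accumulation per gram of dry soil. Octyne minus acetylene estimates archaea, and uninhibited minus octyne estimates bacteria.
5. Cross-check with bacterial, archaeal and comammox amoA qPCR at days 0 and 28.

If limited to allylthiourea, titrate it per soil and report sensitive and resistant fractions.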